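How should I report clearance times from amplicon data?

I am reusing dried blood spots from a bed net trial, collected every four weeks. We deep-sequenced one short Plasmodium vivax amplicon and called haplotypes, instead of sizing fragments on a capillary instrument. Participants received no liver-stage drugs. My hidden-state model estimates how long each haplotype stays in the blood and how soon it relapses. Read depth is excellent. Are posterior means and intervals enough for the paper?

**Best answer**

Probably not, because both times are likely to be underestimated. However deeply you sequence it, one amplicon is one locus, and a relapsing clone or sibling can match the earlier haplotype exactly. The model can therefore explain months of continuous carriage as a chain of short relapses, and it tends to favor that account.

Test your pipeline on synthetic participants with the trial's collection dates. Vary mean duration, distribution shape, detection probability and relapse rate, and include means several times your fitted one. Keep the priors fixed, refit, and graph output against input. All inputs that give results like yours are still credible. This matters because the bias was shown in one family of models, and its size in yours is unknown.

Unless long durations come back correctly, write: "This estimate is a probable lower bound on mean detectable duration. The true mean may substantially exceed the credible interval, and relapse frequency is probably overstated."

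Additional loci may help by separating siblings, but verify that by simulation too.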